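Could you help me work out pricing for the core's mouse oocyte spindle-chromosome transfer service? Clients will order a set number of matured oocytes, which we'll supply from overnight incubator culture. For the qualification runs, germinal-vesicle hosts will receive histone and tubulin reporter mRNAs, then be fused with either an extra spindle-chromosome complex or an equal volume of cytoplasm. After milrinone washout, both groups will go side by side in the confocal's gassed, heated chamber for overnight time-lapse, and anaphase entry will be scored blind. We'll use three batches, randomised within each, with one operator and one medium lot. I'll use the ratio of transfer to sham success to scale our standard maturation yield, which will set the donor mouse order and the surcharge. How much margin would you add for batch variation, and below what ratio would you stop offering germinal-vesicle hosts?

The price depends on whether a ratio measured on the confocal holds in the incubator. Randomising within batches, with one operator, one medium lot and blind scoring, deals with allocation and scoring bias, and the sham covers fusion injury and added volume. Running the groups side by side also cancels chamber effects, provided they reduce success by the same proportion in both.

That last condition is doubtful. Transfer oocytes have extra chromatin and spindle material to bind the reporters, and more kinetochores to attach before the checkpoint releases. Light or reporter stress that shams tolerate could therefore delay or arrest them. A low ratio would look identical whether transfer itself impairs maturation or merely makes oocytes sensitive to being imaged, and three batches would reproduce either faithfully. I can't say how large the effect would be, but you risk over-ordering mice, overcharging or dropping a workable service. There is also an opposite risk, because an oocyte can enter anaphase without becoming an egg you could supply.

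Batch variation is easier to absorb, although three batches estimate it only roughly. With thirty oocytes per group and success near 70%, sampling alone moves a batch's ratio by about 17%.

I would split each qualification batch so that some transfer and sham oocytes mature in the incubator exactly as you would supply them, without imaging or reporters unless clients order those. Score them blind next morning against your delivery criteria, and price from that ratio, counting manipulation and fusion losses in the donor order. Start with a 25% margin, rounded up to whole mice, and stop offering germinal-vesicle hosts as a standard service below an incubator ratio of about 0.5, where donors and manipulation time per delivered egg have doubled. Both figures are commercial judgments, and a low confocal ratio alone should not trigger withdrawal.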